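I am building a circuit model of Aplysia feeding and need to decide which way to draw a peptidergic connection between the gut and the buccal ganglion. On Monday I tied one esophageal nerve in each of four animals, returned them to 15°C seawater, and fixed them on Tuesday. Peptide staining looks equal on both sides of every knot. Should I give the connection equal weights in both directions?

Monday to Tuesday is only one day, when even fibers sharing a single origin can stain evenly. The pileup expected from fast transport may never appear, and disconnected axons take longer to fade. Leave the connection unassigned and repeat the surgery, fixing after 72 hours. Compare both segments with the untied nerve. If the ganglion side dims, draw the arrow mainly from the gut, and reverse it if the gut side dims. Staining cannot supply synaptic weights. This timing is only lightly tested, so try longer if neither side changes.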